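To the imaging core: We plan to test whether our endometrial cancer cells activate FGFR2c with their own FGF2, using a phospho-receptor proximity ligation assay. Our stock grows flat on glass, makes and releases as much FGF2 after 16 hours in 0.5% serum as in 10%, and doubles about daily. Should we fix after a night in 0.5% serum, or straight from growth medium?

Reply: Your first option changes the cells' living conditions just before asking what they normally do. Cells adjust quickly to deprivation, and may stop making the very thing under study. In endometrial cancer cells, overnight starvation can lower FGF2, which probably explains why self-activation fades while added ligand still works. Results from other labs and cell types are mixed, so check ligand at both serum levels whenever you take on a new line.

For that false negative to arise, however, the ligand supply has to fall, and yours holds steady over exactly the period you propose. Low serum therefore gives the cleaner test, with fewer outside factors to stimulate the receptor.

Starve as usual. Grow to 60–70% confluence, wash, give 0.5% serum for 16 hours, and fix with your normal controls.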